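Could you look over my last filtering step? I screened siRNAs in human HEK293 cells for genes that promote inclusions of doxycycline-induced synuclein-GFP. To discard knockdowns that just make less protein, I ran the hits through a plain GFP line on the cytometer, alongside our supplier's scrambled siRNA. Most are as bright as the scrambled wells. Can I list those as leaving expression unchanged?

Not yet, because the scrambled siRNA may be dimming GFP itself. One accidentally silenced host gene could do that, and equally bright hits would then have lost just as much expression. Replicates would all share the error.

First, run a small plate with untreated cells, mock transfections, your scrambled siRNA and an unrelated control at the same dose, all given identical doxycycline. Record per-cell intensity as well as percent positive. Repeat independently to put a confidence interval on each control's ratio to untreated cells, c.

If all agree well within your tolerance, your list stands. If both siRNAs are equally low, suspect the treatment in general and keep a dose-matched baseline. If only yours is low, replace it and provisionally multiply each hit-to-control ratio by c. Were c 0.75, a perfect match would mean a 25% loss. Then retest the survivors in both lines against the validated control.

Until then, write that the hits were indistinguishable from this siRNA, whose neutrality is untested.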